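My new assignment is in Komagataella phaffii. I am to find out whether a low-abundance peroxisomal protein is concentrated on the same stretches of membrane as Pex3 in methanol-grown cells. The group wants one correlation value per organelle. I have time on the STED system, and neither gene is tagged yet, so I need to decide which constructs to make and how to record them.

Putting both colours through STED is tempting, but the partner may not supply enough signal. In Hansenula polymorpha, scarce Atg30 looks weak and sparse by STED even with HaloTag, which outlines Pex3 well. Its rough location survives. A correlation needs more than that, because independent noise drags r towards zero.

Whether the workaround for that yeast transfers to mine is not established, so I will treat it as something to try. Pex3 gets HaloTag, silicon rhodamine and STED. The partner gets GFP, recorded at the same time in confocal mode, and I accept confocal resolution for the answer. I will fit a circle to each ring, read both channels along it with a doubled band width for GFP, apply a moving average, and list Pearson's r with partner intensity for each organelle.

Before trusting any STED profile of the partner, I would image the same fixed cells twice at my lowest expression level and reject profiles that fail to repeat. The first strain I make will carry Pex3-Halo and the GFP fusion.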